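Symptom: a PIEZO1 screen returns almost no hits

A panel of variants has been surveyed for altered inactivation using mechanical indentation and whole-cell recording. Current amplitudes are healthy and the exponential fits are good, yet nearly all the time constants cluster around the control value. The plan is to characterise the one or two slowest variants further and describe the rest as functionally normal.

The likely cause is that the assay compresses differences. Indentation force ebbs as the cell relaxes, so channels can switch off without inactivating. Even a severe variant may therefore land inside the control cluster.

To fix this, rescreen the whole panel by cell-attached pressure clamp, and make that the first assay in future. The variants you meant to set aside need it most.

With cells in high potassium and patches at −60 mV, run half-second suction pulses in 5 mmHg increments up to −80 mmHg. Lead into each with one second at +5 mmHg. For three pulses near the response plateau, average peak current over closing-edge current, measured just before release. Controls give roughly 5, and impaired variants nearer 2.

Patch adaptation can also cause decay, so precondition with −20 mmHg for half a second, test immediately at −60 mmHg, and normalise to an unconditioned peak. Reserve "normal inactivation" for variants matching wild type on both counts.

The mechanism is unproven and groups report varying discrepancies. Verify the compression yourself by including a recognised slow variant in both screens.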